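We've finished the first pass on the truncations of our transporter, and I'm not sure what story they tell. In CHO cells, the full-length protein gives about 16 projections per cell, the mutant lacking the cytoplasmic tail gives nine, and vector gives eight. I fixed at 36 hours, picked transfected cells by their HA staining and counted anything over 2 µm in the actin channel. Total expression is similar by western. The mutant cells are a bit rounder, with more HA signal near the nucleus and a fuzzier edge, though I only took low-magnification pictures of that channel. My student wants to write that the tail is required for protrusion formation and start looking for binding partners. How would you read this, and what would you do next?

My reading is that the tailless mutant probably isn't reaching the plasma membrane. More HA near the nucleus and a poorly defined edge suggest retention in the ER or Golgi, which is common when a transporter loses its tail. A western of total protein can't distinguish that from normal delivery. For now, your student can write that deleting the tail reduces actin-stained protrusions to near vector levels, but I'd hold off on binding partners.

First, take confocal images of the HA channel, using the existing slides if they're still good. Look closely at that fuzzy edge, because some membrane proteins induce thin tubules with too little actin to show well with phalloidin. If the mutant has HA-positive projections that your count missed, recount both constructs in the HA channel against an HA-tagged surface protein that doesn't induce them.

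Then costain with calnexin for ER and GM130 for Golgi, and measure surface expression. If the HA tag is extracellular, stain live cells on ice before fixing and quantify by imaging or flow cytometry. Count projections on separate coverslips fixed before staining, since antibody can collapse live tubules. If the tag is cytoplasmic, use surface biotinylation, with a cytosolic protein as the negative control. If the transporter is glycosylated, an Endo H digest of your existing lysates is a quick extra check, since sensitivity in the mutant alone would point to ER retention.

If surface levels are low, the current experiment can't tell you whether the tail has a direct role in protrusions. Make smaller deletions or alanine substitutions, keeping the residues nearest the membrane, and look for a mutant that traffics normally but loses the effect. You can also titrate down the full-length plasmid and compare cells at matched surface levels, provided the mutant has some surface signal.

The rounding is the other thing to check, because poorly spread or stressed cells offer less edge to count. Rescore your actin images blind as projections per unit of perimeter, and try fixing at 24 hours.

If the mutant reaches the surface normally and still lacks the extra projections in both channels, in well-spread cells across three experiments, the tail becomes a good story. I'd then check that the mutant still transports, and test a transport-dead full-length protein, since the tail could act through transport activity. If protrusions turn out not to need transport, pulldowns with the tail are well justified.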